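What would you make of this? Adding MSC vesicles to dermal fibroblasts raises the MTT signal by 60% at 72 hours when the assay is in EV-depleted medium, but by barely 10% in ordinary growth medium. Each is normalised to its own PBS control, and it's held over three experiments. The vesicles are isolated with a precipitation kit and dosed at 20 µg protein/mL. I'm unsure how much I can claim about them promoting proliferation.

You can claim that the preparation reproducibly increases MTT reduction in EV-depleted medium, but not yet that vesicles promote proliferation. MTT reflects metabolism per cell as well as cell number.

My best guess is that the preparation is restoring something lost during serum depletion, while cells in ordinary medium already grow near their maximum. Precipitation also brings down proteins, lipoproteins and residual polymer, so much of your 20 µg may not be vesicles. Compare the raw PBS control absorbances first, since lower values in depleted medium would support rescue. If the ordinary wells are confluent by 72 hours, that could also hide an effect.

Check how the serum was depleted, too. Ultrafiltration at 100 kDa removes most serum protein and much growth factor activity, which might slow your fibroblasts even with normal viability. If that's your method, see whether the effect shrinks in ultracentrifuged serum, which keeps more of both, though also more bovine vesicles.

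Next time, seed about 2,000 to 3,000 cells per well in a 96-well plate, count nuclei at 0, 24, 48 and 72 hours, and measure EdU incorporation at around 24 hours in both media. More cells and more EdU labelling support proliferation, whereas unchanged counts point to metabolism. Include a dead-cell stain to catch improved survival.

To attribute the effect to vesicles, include unconditioned medium processed through the same kit. Then purify by size exclusion and compare vesicle and soluble protein fractions at three or four doses, matched by starting volume.

If the activity follows the vesicles and the counts and EdU agree, you can say they promote proliferation under EV-depleted conditions. Report the smaller effect in ordinary medium alongside it.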